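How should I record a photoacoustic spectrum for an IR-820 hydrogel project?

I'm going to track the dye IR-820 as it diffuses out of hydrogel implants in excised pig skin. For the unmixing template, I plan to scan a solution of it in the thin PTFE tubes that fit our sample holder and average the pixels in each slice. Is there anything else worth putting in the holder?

Load copper sulfate, nickel sulfate and water next to your dye, all in the same tubing, and take a cuvette spectrum of each colored solution first. Aim for a peak optical density of 1 per centimeter in all three.

A lone tube will hand you a plausible curve even when it doesn't represent the free dye. Indocyanine green is the known example. In narrow PTFE it produces a ring where the sulfates produce discs, and its bands are nearer in height and about 20 nm further red than in a cuvette. IR-820 may or may not do likewise, which makes this comparison the place to start.

Look at the slices before averaging hides any ring. Then get each tube's mean minus background, S, and work out P = S × A_copper / S_copper wavelength by wavelength, where A is cuvette absorbance. That forces copper to agree, so nickel is your real scanner test. Compare the dye's shape too, even if its disc looks solid.

When both agree with their cuvettes, use the template for those conditions. When nickel agrees and IR-820 doesn't, drop the template and don't recalibrate.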